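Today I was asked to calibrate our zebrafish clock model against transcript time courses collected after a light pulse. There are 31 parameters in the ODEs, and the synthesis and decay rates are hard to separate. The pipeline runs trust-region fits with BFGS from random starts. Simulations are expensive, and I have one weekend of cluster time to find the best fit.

What I need is successful starts per gradient evaluation. Solving the whole subproblem exactly is tempting, but usually lowers that yield, probably by acting on more of BFGS's curvature errors. I will therefore orthonormalize the scaled gradient and Newton direction, then minimize the quadratic model in their plane, inside the radius.

This does not hold for everyone, so tonight both solvers get identical starts. I will tally finishes within two negative log-likelihood units of the pooled best, inspect tallies and tallies per gradient evaluation, and change course if exact solving clearly leads.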